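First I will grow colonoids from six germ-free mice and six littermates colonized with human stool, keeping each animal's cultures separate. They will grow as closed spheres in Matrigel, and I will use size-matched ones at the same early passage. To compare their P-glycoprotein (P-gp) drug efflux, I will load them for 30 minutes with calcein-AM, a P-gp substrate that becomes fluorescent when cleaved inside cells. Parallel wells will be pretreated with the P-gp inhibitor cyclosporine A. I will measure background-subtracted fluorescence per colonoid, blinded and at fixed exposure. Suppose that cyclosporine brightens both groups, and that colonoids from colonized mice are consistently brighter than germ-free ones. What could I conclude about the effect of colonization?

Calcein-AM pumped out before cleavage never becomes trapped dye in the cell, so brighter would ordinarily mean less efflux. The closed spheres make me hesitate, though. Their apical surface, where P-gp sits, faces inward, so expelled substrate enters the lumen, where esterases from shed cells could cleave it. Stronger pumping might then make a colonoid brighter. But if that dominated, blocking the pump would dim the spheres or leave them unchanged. Since cyclosporine brightens them, luminal cleavage probably does not dominate, yet it could still contribute unequally to the two groups.

What about cleavage inside the cells? Nothing here matches esterase activity, and colonization might change it. Would dividing inhibited by untreated fluorescence cancel that? Suppose each molecule is cleaved, pumped out or lost passively, at relative rates of one, two and one. A quarter becomes fluorescent, rising to half with the pump blocked, a ratio of two. Now raise cleavage to five and pumping to three. Five ninths becomes fluorescent, rising to five sixths, a ratio of 1.5. These cells are brighter and respond less to the inhibitor, although they pump harder. I can only suspect such a change in your cultures, but the assay cannot exclude it.

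I would report the brightness difference and say firmly that it leaves even the direction of any P-gp change unknown. For that answer, measure rhodamine 123 transport both ways across intact monolayers from each animal, since it fluoresces without cleavage. Use tariquidar as the inhibitor, because cyclosporine is less selective.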